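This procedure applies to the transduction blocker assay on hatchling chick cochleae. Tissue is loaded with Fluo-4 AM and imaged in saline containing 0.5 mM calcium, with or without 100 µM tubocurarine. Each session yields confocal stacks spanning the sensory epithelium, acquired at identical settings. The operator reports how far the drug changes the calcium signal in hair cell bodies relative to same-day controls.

Most people first outline the bright top of the soma. That brightness appears to come from organelle-trapped dye, which persists during block and hides the decrease.

1. View cells lengthwise and plot intensity, to find where the apical puncta stop.
2. Box only the lower half of each soma, since the cytosol there responds. If puncta extend into it, lower the boundary equally for all groups.
3. Divide mean intensity by the same-day control mean. Expect a fall of half or somewhat more; if you see little change, recheck the boxes for puncta.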